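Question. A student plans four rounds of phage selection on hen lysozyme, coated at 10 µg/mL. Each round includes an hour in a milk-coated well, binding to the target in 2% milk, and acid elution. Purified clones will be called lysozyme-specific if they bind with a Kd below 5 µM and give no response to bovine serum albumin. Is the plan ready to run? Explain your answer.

Model answer. The plan trusts a negative selection on a crude mixture without measuring its success. Where a mixture includes a structural relative of the target, clones recognising both may escape removal, perhaps because other components conceal the relative. An unrelated control cannot expose them, since it lacks the shared surface.

Here the relative is milk α-lactalbumin, which has lysozyme's fold. A clone can bind both equally, even after depletion and panning in milk, while ignoring albumin. The student would wrongly call it specific.

The plan therefore needs purified bovine α-lactalbumin as its leading control, especially if milk-only wells give a strong phage ELISA signal, which should be checked each round. Titrate homologue and target identically, in twofold steps over roughly 0.08–10 µM, and run the parent scaffold too. Report Kd(homologue)/Kd(target) for each clone, reading a value near one as no discrimination.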